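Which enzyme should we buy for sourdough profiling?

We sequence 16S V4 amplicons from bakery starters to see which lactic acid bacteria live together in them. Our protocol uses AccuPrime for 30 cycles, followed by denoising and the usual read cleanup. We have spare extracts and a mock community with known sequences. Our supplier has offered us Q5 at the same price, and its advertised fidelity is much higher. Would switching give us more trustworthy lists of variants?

Best answer: Keep AccuPrime until you have measured how many chimeras each enzyme makes. Fidelity describes how rarely a wrong base is inserted. Chimeras form when an unfinished strand primes on a related template, and a starter supplies plenty of those. Q5 could halve your base errors while making several times more chimeras. That is a poor trade, because denoising removes most base errors, whereas chimera callers miss many chimeras.

Amplify the mock and a few starters with both enzymes at 30 cycles and at lower numbers. Generate every two-parent chimera of the mock references, and flag reads at least three bases closer to a chimera than to any single reference. The chimera percentage is 100 × flagged reads / total reads. Calculate base errors on the unflagged reads before and after denoising, and see how many flagged reads your usual caller catches.

Choose on chimeras, denoised errors and yield, using the fewest cycles that give enough product. Evidence for enzyme rankings is narrow, so let your own mock decide.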